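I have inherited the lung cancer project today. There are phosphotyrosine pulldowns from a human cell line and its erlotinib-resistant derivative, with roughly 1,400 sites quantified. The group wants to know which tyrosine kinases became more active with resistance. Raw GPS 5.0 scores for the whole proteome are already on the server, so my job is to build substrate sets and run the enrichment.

My habit would be to keep only the strictest predictions, but with these tyrosine models that makes kinases harder to distinguish. Unshared sites drop out proportionally faster than shared ones, and even distant families end up looking alike. One signal could give me several apparent resistance drivers.

I will therefore start at the 15% false-positive rate and compare it with 9% and 4%, using known phosphotyrosines. For every kinase pair I need the Jaccard index, intersection over union. At each cutoff I will count kinases with any partner at about 0.5 or above, then draw those links to see whether they cross families.

Perhaps the top scores favour well-studied sites, although that explanation is unproven. I can group sites by how many databases list them and compare kinases per site at 4% between adjacent groups with Kolmogorov-Smirnov tests. Recalculating without the most connected sites should reveal any common core.

I will keep the cutoff with the least overlap and adequate coverage, and group whatever remains inseparable. Accuracy will still need bench work.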